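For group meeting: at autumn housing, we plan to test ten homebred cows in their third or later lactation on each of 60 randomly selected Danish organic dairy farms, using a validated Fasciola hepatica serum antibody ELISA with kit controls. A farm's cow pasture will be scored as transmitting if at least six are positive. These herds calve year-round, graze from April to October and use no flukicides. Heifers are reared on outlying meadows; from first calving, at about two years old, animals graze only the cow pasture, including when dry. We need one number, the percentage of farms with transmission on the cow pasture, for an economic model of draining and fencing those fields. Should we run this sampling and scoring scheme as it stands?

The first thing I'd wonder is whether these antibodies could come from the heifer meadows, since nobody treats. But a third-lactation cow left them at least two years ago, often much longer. That sounds reassuring, provided two years actually wipes the slate clean. She could lose nearly all her flukes and still carry enough to keep the ELISA positive, and a yes-or-no result would make her look just like a cow infected this summer. Her nine sampled herdmates grew up on the same meadows, so they could all be in the same position.

You couldn't predict from the life cycle how often that happens. It took experimental work to find that positivity can apparently last for years in many older cows, even where their present pasture seems safe. Those observations are sparse, but they are enough to make six in ten an unsafe sign of transmission. Moving the cutoff won't help, because either field could produce a high count, and you would risk overestimating how many cow pastures need work.

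So change who you sample and when. Find cows that are seronegative before spring turnout and already past first calving, then test the same individuals some four weeks after housing. Since even dry cows stay on the cow pasture, a new positive points to those fields. Base your percentage on farms with such conversions, and list herds with too few starting negatives as undetermined, widening the model's range accordingly.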